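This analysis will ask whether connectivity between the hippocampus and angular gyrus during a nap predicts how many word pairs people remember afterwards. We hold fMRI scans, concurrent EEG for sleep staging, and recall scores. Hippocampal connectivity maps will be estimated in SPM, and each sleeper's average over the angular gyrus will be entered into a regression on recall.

No connectivity value will enter the regression until we have established that the angular gyrus was analysed. EEG equipment can lower local intensity enough for SPM's default masking to remove cortex. A routine regional average could then represent different tissue in different sleepers, distorting the association with memory.

We will therefore view all first-level masks and the group mask on the anatomy, tabulate the fraction of the region retained, and compare holes with the mean functional images and cable path. Intact coverage and intensity will require no correction.

If discarded cortex retains signal, each sleeper's normalised, smoothed series will be multiplied by C = G / M. Here M is that sleeper's smoothed mean and G is the average of those means, with near-zero denominators excluded. Models will be refitted and coverage confirmed. Remaining holes will be addressed with a reduced intensity threshold and an explicit brain mask.

Because validation of this rescaling is sparse, we will regress connectivity on regional attenuation, 1 − M / G. An association will flag possible contamination, although its absence will not rule that out. Without usable signal, the link to recall will be reported as not assessable.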